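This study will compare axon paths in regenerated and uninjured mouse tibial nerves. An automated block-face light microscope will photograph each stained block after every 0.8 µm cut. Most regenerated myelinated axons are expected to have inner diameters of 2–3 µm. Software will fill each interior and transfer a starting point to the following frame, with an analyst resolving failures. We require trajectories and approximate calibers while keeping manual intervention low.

We will calculate inner diameters on one frame per nerve as d = 2√(area/π). If many are under 4 µm, all frames will be traced. Thinning the stack is expected to increase intervention by roughly a third to a half, because narrow interiors are missed so much more often that the extra failures outweigh the steps saved. Predicted drift from tilt will not be accepted as grounds for thinning, since it omits wandering and changes in shape.

Because that estimate is unverified for block-face imaging, we will process a short segment from each group at 0.8, 1.6 and 2.4 µm. Each run will use the same axons, sampled in their true size proportions. The deciding measure will be total stops per segment. Projected corrections will equal axons × frames × the corresponding stop rate.

Frames will remain in grayscale, with approximately ten pixels per axon diameter. Unfillable interiors will be circled manually. All traces will be screened for jumps, entry into spaces between sheaths, and abrupt area changes relative to each axon's mean.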